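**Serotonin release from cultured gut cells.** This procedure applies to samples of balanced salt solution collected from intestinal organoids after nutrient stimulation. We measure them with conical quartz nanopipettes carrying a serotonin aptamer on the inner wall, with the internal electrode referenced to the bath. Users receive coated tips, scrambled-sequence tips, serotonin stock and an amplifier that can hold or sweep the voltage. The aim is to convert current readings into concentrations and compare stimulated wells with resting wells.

1. **Use openings near 10 nm.** The radius should be close to the DNA layer's thickness, about 5 nm, because binding moves the layer by only around 1 nm. Tips twice as wide may not respond.

2. **Sweep both polarities in blank solution.** Calculate r = log10(|I(+V)|/|I(−V)|). Successful coating gives roughly −0.5, meaning that positive bias carries about a third as much current.

3. **Take the measurement on the low-current branch, near +0.5 V.** This choice matters most. An expanding layer spreads out its charge and weakens rectification, which increases the low current and decreases the high current. Expansion is also thought to let ions move more freely, increasing both. The changes add on the low branch and roughly cancel on the high branch. Choosing the bigger current can therefore hide real secretion.

4. **Establish the expected direction.** An expanding serotonin aptamer raises the reading, while a contracting aptamer lowers it. Check each new construct by molecular dynamics or quartz crystal microbalance, where a frequency rise suggests contraction. The analyte's charge does not predict this.

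5. **Calibrate each tip in the sample solution, including the nutrient.** Calculate S = (I − I0)/I0 at +0.5 V, with I0 taken from the blank. Cover several decades of concentration, since saturation can occur far below the solution dissociation constant. Dilute samples into the responsive range, interpolate on the empirical curve and correct for dilution.

6. **Save a full sweep for every solution.** Expansion should move r toward zero with little trend at negative bias. Scrambled tips should not respond, and a shift in them suggests drift or sample interference.

7. **Include both effects in any simulation.** Represent the coating as charged and ion-permeable. When thickness h0 becomes h, set charge density to ρ0·h0/h and diffusivity to D0·h/h0. Charge alone gives too small a response. The diffusivity relation is an assumption, so treat the output as qualitative.

8. **Compare polarities again after changing salt, geometry or surface chemistry.** This behaviour is documented for only two aptamers and one pipette design, and cancellation may be incomplete elsewhere.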